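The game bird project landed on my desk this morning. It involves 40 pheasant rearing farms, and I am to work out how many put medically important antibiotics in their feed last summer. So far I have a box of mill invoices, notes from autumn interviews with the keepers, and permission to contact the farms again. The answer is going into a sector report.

Most people would tally the invoices and stop once the keepers' answers matched. But suppose a keeper collected premix from the vet during one bad week. The mill never saw it, and by autumn he may not mention it. Both sources would wrongly say no.

I need each farm's veterinary prescriptions and sales ledgers, including handwritten entries. I will trace every prescription to a mill delivery, a practice sale or no purchase, then count farms with any purchase or reported use. Until that is done, my draft says "at least".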